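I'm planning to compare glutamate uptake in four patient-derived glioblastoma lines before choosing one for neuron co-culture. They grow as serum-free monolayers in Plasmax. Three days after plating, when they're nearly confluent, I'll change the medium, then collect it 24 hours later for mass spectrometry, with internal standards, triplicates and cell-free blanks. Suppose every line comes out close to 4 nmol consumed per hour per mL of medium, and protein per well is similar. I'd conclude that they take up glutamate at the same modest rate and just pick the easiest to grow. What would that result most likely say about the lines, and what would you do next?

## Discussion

How much glutamate does that rate represent? Four nmol per hour per mL over 24 hours is 96 nmol per mL, or 96 µM. How much was available? Plasmax mimics plasma and contains roughly 100 µM glutamate. So each line would have removed essentially all of it.

Could four independent lines truly share one rate? They could, but it would be odd for that rate to match the supply so exactly. A line that empties the well in four hours and one that takes twenty give the same endpoint. Dividing both by 24 hides a fivefold difference.

Is such strong uptake plausible? Many glioma lines grown in serum release glutamate through cystine exchange. But serum-free, patient-derived cells can retain astrocytic transporters with high affinity for glutamate. A nearly confluent layer could reasonably drain the medium within a day, though results on such rapid clearance differ between labs.

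Could something else explain the agreement? Similar protein makes differences in biomass a small concern. Internal standards address ion suppression, and the blanks account for loss without cells. None of these controls prevents the substrate from running out.

My reading is that all four lines are net consumers that have nearly exhausted their glutamate. I am quite confident of this, given the arithmetic. The figure is a lower bound on their initial rates, which could be high and very different. That matters for co-culture, since clearance will shape how much glutamate the neurons see.

What would I do next? I would first look at the absolute concentrations in the spent medium, expecting values near zero. Then I would repeat in fresh Plasmax, sampling at zero, half an hour, and one, two, four and eight hours. Fit the early slope, before about a quarter of the glutamate is gone, and normalize to protein. Pick the easiest grower only if those initial rates also agree.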